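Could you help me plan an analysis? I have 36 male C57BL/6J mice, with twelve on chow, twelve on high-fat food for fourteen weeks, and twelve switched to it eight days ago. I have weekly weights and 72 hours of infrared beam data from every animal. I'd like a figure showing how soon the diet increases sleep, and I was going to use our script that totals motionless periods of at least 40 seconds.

That figure will need EEG/EMG. Your script could show no increase even if the obese mice sleep an extra hour or two daily, and changing it to 20, 30 or 50 seconds won't recover the EEG answer. Your eight-day group may also be sleeping more already while staying quite active.

1. Make the present figure about locomotor activity. Compare per-mouse counts in the light phase, dark phase and two-hour bins, and note in the legend that they cannot determine sleep differences.
2. Record EEG/EMG in all three conditions, timing a fresh diet switch for the short-exposure group. Cover whole days and look closely at the dark phase, where the excess is most evident.
3. Provide bedding and nesting material, and confirm that implanted mice gain weight normally. Tethering in bare beam cages can stall that gain.
4. Fit sleep and activity separately as outcome = intercept + b1 × current weight + b2 × percentage weight change. Sleep may follow both predictors while activity follows weight alone, though the evidence is limited, so inspect both coefficients in your own data.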